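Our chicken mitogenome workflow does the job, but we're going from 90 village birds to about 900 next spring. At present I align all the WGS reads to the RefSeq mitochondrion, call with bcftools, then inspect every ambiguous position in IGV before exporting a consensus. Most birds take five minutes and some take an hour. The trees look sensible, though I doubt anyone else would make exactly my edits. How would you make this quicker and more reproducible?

I'd turn your IGV decisions into written rules, let uncertain bases become N, and inspect only birds that fail quality checks. A few Ns will barely affect your trees.

First, align to the whole chicken genome including the mitochondrion, so that nuclear copies stop contributing ambiguous reads. If computing time matters, realign just the pairs that hit the mitochondrion. Use a second reference rotated by 8 kb to recover the control region across the join.

Keep bcftools, calling haploid with mapping quality 30 and base quality 20, and raise mpileup's default depth cap of 250. Accept a base with at least 10 reads and 80% agreement, and mask everything else. Pass that mask explicitly to bcftools consensus, or uncovered positions will silently become reference sequence. Exclude troublesome homopolymers from tree building in all birds.

Flag birds with over 1% Ns, more than about five mixed sites, or unexpected stops or frameshifts. The extra base in ND3 is normal in chickens. Many mixed sites at haplogroup markers usually mean contamination, so re-extract those birds.

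Wrap this in Snakemake or Nextflow with pinned versions, and run your existing 90 first, using disagreements with your edits to tune the thresholds. Then freeze the rules, and keep any manual overrides in a file that the pipeline reads.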